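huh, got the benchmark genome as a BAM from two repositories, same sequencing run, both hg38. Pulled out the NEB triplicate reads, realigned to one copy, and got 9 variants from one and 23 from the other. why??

Most likely you pulled out different reads, because extracting by coordinates inherits each repository's alignment decisions. Realigning to one copy can't recover reads placed elsewhere, and wrongly included reads become false variants. "hg38" can mean with or without alts, decoys, patches or masking, and even supposedly equivalent aligners may handle near-identical copies differently. Reads in the triplicate often have MAPQ 0, so a mapping quality filter or an interval missing part of the repeat can lose quite different sets. One BAM may also have been downsampled, deduplicated or recalibrated.

Compare the @SQ and @PG lines from samtools view -H, then compare the read names in your two extracts. If they differ, look up the missing reads in the other full BAM. Finding them elsewhere or unmapped points to alignment, while absence means filtering or downsampling. If the names match, check trimming, base qualities and duplicate flags.

To fix it, start from the original FASTQs, or group each entire BAM by read name and convert to paired FASTQ. Remap everything to the whole genome with one aligner, version, set of options and reference, ideally those your method was validated with, since its accuracy may not carry over otherwise. Then extract all three copies with no MAPQ filter, recover the mates and process both identically.

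Also set the caller's ploidy to 6, since you've collapsed three copies from each chromosome. A variant on one copy appears in only about 17% of reads, so a diploid caller can gain or lose it with small changes in coverage. Some calls will simply be differences between the copies, so check against the sample's long-read assembly, if available, before assuming 23 is better than 9.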